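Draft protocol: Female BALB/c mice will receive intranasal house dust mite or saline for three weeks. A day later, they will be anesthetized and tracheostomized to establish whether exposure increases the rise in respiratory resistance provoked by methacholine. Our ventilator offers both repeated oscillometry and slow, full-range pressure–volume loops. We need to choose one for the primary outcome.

Comments: A small probe can miss a large abnormality when its result is taken to represent a system's entire range. Baseline compliance in this model is such a case, dropping about 3% by oscillometry but about 35% in full-range loops from degassed lungs.

This protocol, however, asks about resistance during a transient constriction. That requires pressure and flow readings repeated over seconds, which is the established use of oscillometry. A slow terminal loop does not measure hyperresponsiveness. Take the first option.

1. Give the standard recruitment inflations and record baseline resistance.
2. Nebulize saline, followed by increasing methacholine concentrations.
3. Repeat oscillometry after each dose until the response has peaked.
4. Compare the groups' resistance dose–response curves.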